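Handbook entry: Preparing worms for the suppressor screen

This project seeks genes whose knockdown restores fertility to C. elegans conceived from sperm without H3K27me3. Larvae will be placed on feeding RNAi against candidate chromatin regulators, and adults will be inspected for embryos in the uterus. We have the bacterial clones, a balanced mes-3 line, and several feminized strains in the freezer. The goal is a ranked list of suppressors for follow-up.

A suppressor can only be recognized if untreated animals are reliably sterile. Choosing the handiest female strain, such as fog-2, could make every clone look like a hit. The sterility is reported to depend on mothers being both heterozygous for mes-3 and homozygous for temperature-sensitive fem-2.

1. Build mes-3(bn35)/hT2-GFP; fem-2(b245ts), maintain it at 15 °C, and draw both parents from it. This choice matters most, because the feminizing mutation is part of what makes the assay sensitive.
2. Transfer L4 hermaphrodites to 24 °C a generation ahead, so that their daughters develop as females. Select GFP-positive daughters as mothers.
3. Verify that these produce no self-progeny, which would contaminate the counts.
4. Grow fathers at 15 °C. GFP-negative sons of heterozygous mothers already make unmarked sperm, so no second homozygous generation is needed. Their heterozygous brothers provide marked control sperm.
5. Mate and raise all offspring at 15 °C. This temperature is known to work, and warmth cannot be assumed to strengthen the effect.
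6. Score adult hermaphrodites in three or more independent experiments, comparing sperm types within each offspring genotype. Unmarked sperm should leave about nine in ten homozygotes and most heterozygotes sterile, while controls stay largely fertile.
7. Confirm the same contrast on empty-vector bacteria, because the screen changes the diet. Then rank clones by their gain in fertile fraction over that baseline.
8. If a simplified cross yields fertile worms, run the original beside it. Suspect the mothers and temperatures before zygotic MES-3, which protects only modestly.
9. Record maternal genotype and temperatures with every hit or miss, because the findings apply to those conditions.

The background requirement is unexplained and lacks comparative data, and 15 °C has not been proved essential. To check either, alter the feminizing mutation or the rearing temperature alone, keeping the mothers' temperature history fixed.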